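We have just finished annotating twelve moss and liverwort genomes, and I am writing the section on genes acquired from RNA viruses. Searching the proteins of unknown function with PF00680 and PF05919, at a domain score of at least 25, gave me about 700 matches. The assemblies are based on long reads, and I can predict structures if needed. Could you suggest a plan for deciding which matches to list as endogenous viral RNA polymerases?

Your list may shrink considerably, because both profiles have been trained on alignments containing reverse transcriptase (RT) relatives. Ordinary maturases can consequently score well, even above a raised threshold.

Start with a phylogeny of each source alignment, using characterized members to tell the RT groups from the RNA-dependent RNA polymerase (RdRp) groups. Wherever both are present, make a profile for each. If an alignment is clean, compare it against a profile of known RTs.

The decisive filter is to rescore all 700 proteins and retain those with a higher bit score for RdRp than for RT. Run withheld examples of both enzymes alongside them to see which margins are too narrow to call.

Next, remove anything with a strong RT BLAST match or an RT-like PalmScan core. Ask for two additional supports, such as a PalmScan RdRp core and a BLASTP bit score above 50 against a known RdRp, remembering that these tests overlap. Include RTs in the final tree, tabulate the survivors at each stage, and use your long reads to confirm host DNA flanking each insertion.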